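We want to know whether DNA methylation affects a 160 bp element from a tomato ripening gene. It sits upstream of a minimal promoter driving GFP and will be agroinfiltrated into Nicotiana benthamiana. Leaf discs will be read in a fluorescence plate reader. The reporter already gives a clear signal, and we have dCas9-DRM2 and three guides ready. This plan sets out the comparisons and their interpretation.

The primary comparison will use targeted demethylation. The leaf may methylate incoming T-DNA itself, so DRM2 could leave fluorescence unchanged even if the element depends on methylation.

One central guide, two terminal guides and a scrambled guide will each be paired with dCas9-TET1, catalytically dead dCas9-TET1 and dCas9 alone. Guides will be tested separately because editing appears to be local. Active and dead DRM2 will cover the possibility that the element stays unmethylated. A minimal-promoter reporter and a methylation-independent element should not respond.

Using background-subtracted fluorescence within each leaf, we will calculate R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1), then test log R against zero across plants. Values below one mean methylation supports activity, and values above one mean it represses. Similar shifts with dead TET1 or dCas9 alone suggest a binding artifact.

Evidence for host methylation is thin and indirect, so we will bisulfite sequence the reporter with scrambled and targeting guides. A null will count only if methylation changed. If the baseline is saturated, tests of added methylation will move to budding yeast, which has none.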